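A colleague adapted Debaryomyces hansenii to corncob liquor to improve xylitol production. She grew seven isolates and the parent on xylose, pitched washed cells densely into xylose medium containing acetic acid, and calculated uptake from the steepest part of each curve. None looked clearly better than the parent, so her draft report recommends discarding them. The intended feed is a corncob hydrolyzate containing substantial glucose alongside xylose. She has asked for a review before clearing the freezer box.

Keep the isolates for now. The assay measured fully induced uptake, but in the intended feed the yeast will generally use glucose first and must then start xylose metabolism under acid stress. Adaptation may have improved that step. Xylose preculture skips it, and fitting only the steepest slope discards any remaining lag. Adaptation in xylose-rich liquor does not rule out better switching.

The evidence for reversed rankings is narrow, comes from another yeast and leaves the mechanism unsettled, so check directly as follows.

1. Divide every isolate and the parent between two defined media, identical except for containing 50 g/L glucose or 50 g/L xylose. This is the essential change.
2. Collect cells at the same growth stage and verify that sugar remains, since running out of glucose can lift repression. Wash without sugar and pitch promptly at an optical density of 40–50.
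3. Run both inocula in replicate in 60–75 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, holding pH and aeration equal. Expect acid to slow glucose-grown cells more. The acid-free flasks distinguish generally better switching from acid-tolerant switching.
4. Compute q = decrease in xylose concentration / (elapsed time × mean biomass concentration). Use the same interval throughout, beginning at pitching and ending before any culture exhausts its xylose. Record xylitol yield too.
5. Rank isolates against the parent within each preculture, and test for a strain × preculture interaction before combining results. Calculate q(glucose-grown)/q(xylose-grown). A value near one means switching costs little, while a low value indicates a large penalty.
6. If the orders differ, follow the glucose-grown one for this feed. The xylose-grown order would apply to induced cells entering a low-glucose liquor.
7. Confirm the leaders in real corncob hydrolyzate, measuring volumetric as well as specific rates, because an isolate that is fast per cell may grow badly there.

Until then, the report can conclude only that no gain in fully induced uptake was detected.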